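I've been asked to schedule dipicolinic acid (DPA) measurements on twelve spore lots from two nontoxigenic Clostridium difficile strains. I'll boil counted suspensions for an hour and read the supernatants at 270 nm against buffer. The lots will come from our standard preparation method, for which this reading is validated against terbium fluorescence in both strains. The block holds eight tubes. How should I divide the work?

I'm assigning all the absorbance of a crude extract to one compound. That goes wrong when other material contributes appreciably at the same wavelength. Some mutant spores with almost no DPA give high A270 even unboiled, and so can pass for normal. An unfamiliar mutant would need its own unboiled controls and a terbium assay.

These strains, prepared this way, have already been checked against that specific assay, though. That is exactly the condition under which A270 remains useful, and I'm changing neither strain nor method.

I'll run two batches of six, with both strains represented in each. Every tube gets about 2 × 10^7 spores in 1 ml. Then I'll boil, pellet and read against buffer as usual.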